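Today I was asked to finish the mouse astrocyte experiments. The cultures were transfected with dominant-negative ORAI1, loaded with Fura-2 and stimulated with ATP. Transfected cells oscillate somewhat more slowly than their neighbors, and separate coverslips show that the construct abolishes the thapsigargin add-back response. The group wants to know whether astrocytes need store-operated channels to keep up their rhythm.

The easy answer is that they don't, but it assumes a complete block. All I know is that entry fell below what Fura-2 can see, and stores might refill on less than that. This is the likely, though unmeasured, reason HEK293 cells can keep oscillating with E106Q. HSG salivary cells mostly stop with the same mutant, so I can't borrow either outcome for astrocytes.

What I most need is an ATP recording with entry truly shut off. I'll choose a dose at which most controls oscillate, then compare vector, mutant and Gd3+-treated sister coverslips in 2 mM Ca2+. I'll start at 5 µM Gd3+ and check that it spares the first release peak and produces rundown resembling Ca2+-free buffer.

Next, spiking mutant cells get Gd3+ too. Silence would point to residual entry, although Gd3+ alone won't identify the channel. Untreated runs will end with thapsigargin to gauge each cell's maximal entry. For every coverslip, I'll tabulate oscillating, plateau and nonresponding fractions alongside the oscillators' spike rate. My answer waits on that comparison.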